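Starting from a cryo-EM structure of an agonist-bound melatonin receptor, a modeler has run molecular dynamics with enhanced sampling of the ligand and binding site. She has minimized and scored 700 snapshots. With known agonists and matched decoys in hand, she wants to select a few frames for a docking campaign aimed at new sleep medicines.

A snapshot contains both ligand coordinates and protein coordinates, but only the protein enters the campaign. Agreement with the cryo-EM pose thus grades the part that gets thrown away. While the agonist turns over or loses a familiar contact, side chains may move into positions that suit other scaffolds. While it stays put, they may tighten and exclude them.

Frames should consequently be chosen for variety and judged by docking. Contacts offer a practical description of that variety.

Take around 25 frames with the best equally weighted, normalized docking and protein-quality scores, regardless of orientation. Assign a fingerprint bit to each combination of residue and interaction type. Calculate Jaccard distances as one minus the number of common contacts divided by the number found in either frame, and cut the resulting tree near 0.6. Keep every branch's best frame, including isolated frames.

Compare these with the experimental structure on how early they rank agonists above decoys, family by family. The evidence comes from refined GPCR crystal structures, so check that it transfers using agonists left out of the comparison.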